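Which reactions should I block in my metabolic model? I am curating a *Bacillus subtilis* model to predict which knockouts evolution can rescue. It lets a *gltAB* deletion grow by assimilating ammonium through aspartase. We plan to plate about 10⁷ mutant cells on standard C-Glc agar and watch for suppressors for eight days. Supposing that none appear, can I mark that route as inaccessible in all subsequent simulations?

No, that would remove a real bypass. At the standard 25 mM ammonium sulphate, this inoculum gives no suppressors, yet mutants that use aspartase do appear with more ammonium, and best of all with urea alongside it. Your zero would describe only those plating conditions.

Base the annotation on glucose minimal agar containing 134 mM ammonium sulphate and 74 mM urea. Spread roughly 10⁷ washed cells, allow eight days at 37°C, and collect both early and late colonies. Keep the aspartase route in the model as reachable by mutation.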